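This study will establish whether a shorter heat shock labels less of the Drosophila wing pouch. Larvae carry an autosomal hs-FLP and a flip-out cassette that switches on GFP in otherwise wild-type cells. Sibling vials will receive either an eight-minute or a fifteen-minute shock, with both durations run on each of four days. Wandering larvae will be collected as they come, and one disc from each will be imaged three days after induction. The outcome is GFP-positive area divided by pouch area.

We considered whether the analysis must be split by sex. That is necessary when the marked cells are Minute losers, which cover substantially less of the pouch in males than in females. In such experiments, an uneven sex ratio between groups can pass for a treatment effect. The clones here differ from their neighbours only in expressing GFP, and neutral clones are not known to show that gap. We will therefore pool the larvae as collected.

For each disc, we will divide labelled area by pouch area, using the same segmentation settings throughout and with the scorer blind to duration. Discs will be excluded only if tears or folds prevent the pouch from being outlined.

Because the heat shock is applied to whole vials, we will average the discs from each vial. We will then fit vial mean coverage against duration, with day as a blocking factor, and inspect the residuals. We will report the mean at each duration and their difference with a 95% confidence interval.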